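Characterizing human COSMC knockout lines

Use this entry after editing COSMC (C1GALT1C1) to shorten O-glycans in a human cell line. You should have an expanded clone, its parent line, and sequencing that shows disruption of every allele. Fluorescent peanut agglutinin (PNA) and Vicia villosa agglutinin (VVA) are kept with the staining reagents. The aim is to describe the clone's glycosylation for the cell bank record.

1. Establish background independently of the COSMC knockout, ideally with a C1GALT1 knockout of the same parent. Even a complete COSMC knockout may make some Core 1, because the presumed pseudogene COSMC2 appears to be a weak substitute chaperone for C1GALT1.

2. Treat all samples with neuraminidase, since sialic acid conceals Core 1. Stain with PNA for Core 1 and VVA for Tn. Strong VVA demonstrates truncation but cannot show that it is complete.

3. Include no-lectin and competing-sugar controls. These reveal autofluorescence and carbohydrate dependence, respectively. Only the synthase knockout shows how much PNA binds without Core 1.

4. Use flow cytometry or longer matched exposures, because settings suited to the parent can make a weak positive look blank.

5. Calculate (knockout − background) / (wild type − background). Record this as relative lectin binding, since it does not give the fraction of glycans extended.

6. Examine individual cells. A few with parental brightness suggest a mixed culture. Widespread dim staining fits either compensation or cross-reactivity, and an excess over the synthase knockout favors real Core 1.

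7. To test the cause, also disrupt COSMC2, using guides and genotyping primers that distinguish the homologs. Disappearance of the signal implicates COSMC2. As a further check, expressing it in PNA-negative, COSMC-deficient cells should restore some staining.

8. Word the record to match the controls. Without them, enter "Core 1 strongly reduced; faint staining may reflect COSMC2-supported synthesis." If users need Core 1 to be absent, target C1GALT1 or both chaperones and verify by staining.

The evidence for compensation comes from lectin staining in few lines, so check each new line. It is not expected where COSMC2 is unexpressed or C1GALT1 is missing. Establishing how much Core 1 remains, and on which proteins, requires mass spectrometry.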